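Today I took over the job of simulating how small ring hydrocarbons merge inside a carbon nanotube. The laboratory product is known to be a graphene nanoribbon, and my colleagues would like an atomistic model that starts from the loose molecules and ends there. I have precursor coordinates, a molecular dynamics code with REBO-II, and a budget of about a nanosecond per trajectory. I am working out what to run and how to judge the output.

Hydrogen is my main concern, because it does two things. It blocks new carbon bonds, so an unmodified run will probably stall, and I cannot go above 3000 K without destabilizing the tube. It also caps the finished edges. If I drive too much off, the sheet will tend to close into a cage or start an inner tube. I therefore need a modest reduction in C–H bond energy, from 4.53 eV into the 3.7–4.0 eV range.

My only parameter change will be the C–H exponent β, from 1.4344 to 1.54 Å⁻¹, which puts the well near 3.8 eV. Should I try something else, I will first find the minimum of V(r) = (1 + Q/r)A·exp(−αr) − B·exp(−βr) with the C–H constants. Even taking a fifth off B overshoots, to around 3.2 eV. No hydrogen gets deleted, since the edges must be able to recapture it.

I will build a flexible, periodic (18,0) host and load about 33 guest carbons per nanometer. Wall and guest carbons get a Lennard-Jones term with ε = 0.00284 eV and σ = 3.4 Å. Then comes NVT at 0.1 fs per step with 0.01 ps damping, a 100 K/ps climb to 3000 K, a 1 ns hold and a minimization.

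Most of my budget goes to stepping β from 1.50 to 1.57 by 0.01, as the workable interval may be only a step or two wide. For each product I will count hexagons, average the guest atoms' distances from their best-fit plane, and count carbon-bound hydrogen. I want plenty of hexagons, about 0.6–0.8 Å, and around three hydrogens per ten guest carbons. Hexagons alone would let cages through, so I will view the structures too. Unmerged, hydrogen-rich material tells me to increase β, and naked, curled carbon tells me to decrease it. If nothing fuses, I will try a diagnostic run without hydrogen. Fused rings there would implicate C–H chemistry.

These settings have a thin basis, so I will vary the packing and rescan whenever diameter, loading, temperature or duration changes. Having tuned toward a known product without catalysts, I cannot claim real kinetics, mechanisms or product preferences.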